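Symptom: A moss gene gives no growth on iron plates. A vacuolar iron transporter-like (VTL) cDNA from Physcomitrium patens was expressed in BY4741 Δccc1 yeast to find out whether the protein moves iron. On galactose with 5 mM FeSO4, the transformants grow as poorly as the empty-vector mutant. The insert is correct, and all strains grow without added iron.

Remedy: Before changing anything else, repeat the assay in Δccc1 of the DY150 background, a W303 derivative, with every control in that background. A plant VTL can restore growth in DY150 yet show no rescue in BY4741. Picking more colonies cannot reveal this, because they all share one background. The evidence is limited to legume proteins, so plate both backgrounds together to see whether it applies to yours. Until then, record "did not complement in BY4741" and mark the result as inconclusive, since rescue can depend on the strain.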